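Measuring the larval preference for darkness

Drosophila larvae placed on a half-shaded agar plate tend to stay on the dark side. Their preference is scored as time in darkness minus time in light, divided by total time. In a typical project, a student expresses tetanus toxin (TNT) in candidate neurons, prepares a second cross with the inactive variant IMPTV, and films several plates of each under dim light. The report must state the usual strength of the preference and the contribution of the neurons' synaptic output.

These two crosses cannot establish the usual strength. Although IMPTV leaves synaptobrevin intact, animals expressing it sometimes respond at a level between non-expressing and silenced animals. Their score is thus a possible underestimate of normal preference.

Prepare a third cross whose larvae carry UAS-TNT and the driver's empty landing site, and so express neither protein. Assay all three together in matched backgrounds, counting each plate once. Report the third cross as normal, and compare every pair of means using Tukey confidence intervals.

When IMPTV larvae closely match this baseline, with a narrow interval, and both exceed TNT larvae, silencing explains the deficit. When they fall in the middle, credit silencing only with the step from IMPTV down to TNT, assuming comparable expression. When both toxin groups are equally reduced, the loss cannot be assigned to silencing.

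Experience with other behaviors does not reliably predict which pattern light avoidance will show, so check each driver and light level. If IMPTV scores are low, also test UAS-IMPTV without the driver. A deficit there suggests the insertion, leaky expression or genetic background.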